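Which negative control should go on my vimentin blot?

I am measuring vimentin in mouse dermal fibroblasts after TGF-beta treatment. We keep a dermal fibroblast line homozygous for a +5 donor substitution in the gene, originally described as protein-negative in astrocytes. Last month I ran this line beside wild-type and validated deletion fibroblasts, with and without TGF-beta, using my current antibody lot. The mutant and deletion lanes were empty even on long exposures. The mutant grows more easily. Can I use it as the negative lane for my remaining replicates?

A blank lane from a splice mutant tells you about the cells and the assay that produced it. A +5 change leaves the coding exons intact and may only weaken the donor, so protein can turn up when you move to another cell type. That is the case with the GCN2 allele Atchoum, which is described as protein-negative in macrophages but yields protein in fibroblasts. If the astrocyte description were all you had, I would tell you to expect a band.

However, you have already established absence in your own fibroblasts, with your own antibody, under both conditions and next to a validated deletion. Nothing is being borrowed from another cell type, and some splice mutants really are nulls.

So yes, use the mutant and expect an empty lane. Load the same amount of protein as for your wild-type samples, keep them on the same membrane, and confirm loading with a total-protein stain. Then normalize each vimentin band to its lane's loading signal and compare treated with untreated cells as you normally would.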